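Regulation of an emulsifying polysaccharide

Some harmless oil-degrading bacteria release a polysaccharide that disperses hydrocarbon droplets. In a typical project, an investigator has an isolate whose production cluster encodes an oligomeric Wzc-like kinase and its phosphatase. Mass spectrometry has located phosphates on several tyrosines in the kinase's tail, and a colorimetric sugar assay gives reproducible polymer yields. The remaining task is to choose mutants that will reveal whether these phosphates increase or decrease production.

Leave the tyrosines in place. Their hydroxyls can link neighboring subunits, so phenylalanine replacements may separate the oligomer much as phosphorylation does and invert the conclusion.

Instead, compare the parent's yield with those of a Walker A lysine-to-alanine kinase mutant, a phosphatase deletion and the double mutant, checking kinase abundance and phosphorylation by blotting. Phosphorylation is inhibitory if disabling the kinase increases polymer and removing the phosphatase decreases it. Opposite changes indicate stimulation. The double mutant should follow the disabled kinase if the enzymes oppose each other. Accept tail replacements as unphosphorylated mimics only when they follow it too.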